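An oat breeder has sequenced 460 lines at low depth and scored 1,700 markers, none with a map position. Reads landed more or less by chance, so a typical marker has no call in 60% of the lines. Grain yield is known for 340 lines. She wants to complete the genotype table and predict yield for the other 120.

Choose the imputer by cross-validated yield prediction against marker means, on identical, repeated folds. The reason follows from the gaps.

With centered genotypes z, the relationship between lines i and j is proportional to the sum of z_ik × z_jk over markers k. Mean filling sets missing z to zero. If a fraction m is randomly missing, only (1 − m)² of the products survive, here 16%, and lines drift toward the population average.

Estimating gaps from other markers can restore a little information to the remaining 84%. Masked-call R² scores each marker separately, so its median may be near zero, while prediction sums faint signals across all 1,700. Raising m worsens recovery but leaves more products to restore. The advantage over means therefore tends to be greatest where R² looks worst, although this explanation is unsettled.

So start all lines from means, without phenotypes. From least to most missing, update each marker's gaps with a 100-tree random forest regression on the other markers, keeping values continuous. Run up to ten passes, retaining the previous matrix when sum((new − old)²)/sum(new²) first rises.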